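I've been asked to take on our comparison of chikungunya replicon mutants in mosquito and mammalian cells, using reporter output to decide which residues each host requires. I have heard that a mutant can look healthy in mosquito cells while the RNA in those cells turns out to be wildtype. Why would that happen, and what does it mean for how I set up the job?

The takeover itself is real. With one double-alanine replicon, RNA in a mosquito line goes from nearly all mutant on day one to nearly all wildtype on day three. The source is less certain. Reversion is the better bet, though a trace of wildtype in the input could also do it. Those genomes probably hide a defect common to both hosts, but the mutant might also replicate appreciably in mosquito cells.

I can plan without settling that. My reporter and polymerase-dead control are both blind to the switch, so I need sequence. I'll collect RNA daily, then run RT-PCR and Sanger reads across each mutation on 48 to 72 hour samples from cells with signal, alongside input transcript and a control lacking reverse transcriptase.

Wildtype peaks will disqualify a reading as mutant fitness. A newly verified clone is worth trying, but it can revert, so that repeat gets sequenced too. Purely mutant traces will need quantitative RT-PCR clearly above the dead control, followed by a search of the remaining coding region for compensatory changes.

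I'm adding RNA wells to the very first plate.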